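A hasty reader sees a weak reporter gene's score improve and announces a rescue. In a virus-free influenza assay, that score compares the reporter's output in competition with its output alone. Extra polymerase can lower both, possibly because a partner protein runs short, and the score rises because the reference falls further.

Now consider a Western blot. Long treatment with certain inhibitors of the kinase AKT can reduce total AKT protein, and nobody knows why. Divide phosphorylated AKT by that total and you exaggerate the rise. In both cases, the experiment has moved the bottom of the fraction.

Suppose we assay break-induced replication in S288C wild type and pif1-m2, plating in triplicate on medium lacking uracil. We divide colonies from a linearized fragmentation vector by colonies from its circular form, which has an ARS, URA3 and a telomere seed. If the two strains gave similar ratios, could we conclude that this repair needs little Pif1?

We could not. Our circle stands where the lone reporter and total AKT stood, and if it falls along with repair, the two losses cancel. We would clear Pif1 of a job that it really does.

You couldn't deduce this from the arithmetic, but a seed-bearing circle can give few or no pif1-m2 transformants, even with nothing to repair. Probably the telomeric repeats hinder its establishment or maintenance when nuclear Pif1 is scarce. So look at the raw counts. Then repeat with a URA3 CEN/ARS plasmid free of telomeric sequence, using 100 ng of each DNA in at least three independent experiments. And redo wild type with that plasmid, because its old ratio belongs to a different scale.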